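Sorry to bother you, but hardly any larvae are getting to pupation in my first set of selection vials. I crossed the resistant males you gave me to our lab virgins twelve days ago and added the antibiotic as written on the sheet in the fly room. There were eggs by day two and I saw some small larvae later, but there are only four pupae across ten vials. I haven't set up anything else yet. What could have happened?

It's no bother. My best guess is that the dose was too high for this line, although without a drug-free vial we can't be sure. The larvae show that mating worked, and even heterozygous fathers should give half resistant offspring.

1. The drug or dose may be wrong. Check that the sheet applies to this line's marker, then check the stock concentration, units and food volume. Solution left on the surface gives young larvae an overdose, so mix it in thoroughly.
2. The larvae may just be slow. Pupae normally appear by day five or six at 25°C, but take about twice as long at 18°C, and selection adds delay. If you can see large, feeding larvae, give them another four or five days.
3. The food may be too dry, wet or contaminated. Add a few drops of water if it is cracked, and replace it if it is slimy or mouldy.
4. The resistance gene may need inducing. Check the map for an Hsp70 promoter, which can be too weak without heat shock to protect carriers, particularly against hygromycin.

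Today, repeat the cross at 25°C with about ten virgins and five males per vial, using no drug, half dose and full dose, with our lab stock alone on each as a control. If the promoter is Hsp70, give a duplicate set 30 minutes in a 37°C water bath, three quarters submerged, on days 1, 3, 5 and 7. Within a week, poor growth without drug points to the food or conditions, while crosses thriving only at half dose or with heat shock, with controls dead, give you your working conditions. If the cross dies wherever the controls do, bring me the vials and we'll check the males by PCR.

Keep those four pupae, as they may well be carriers.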